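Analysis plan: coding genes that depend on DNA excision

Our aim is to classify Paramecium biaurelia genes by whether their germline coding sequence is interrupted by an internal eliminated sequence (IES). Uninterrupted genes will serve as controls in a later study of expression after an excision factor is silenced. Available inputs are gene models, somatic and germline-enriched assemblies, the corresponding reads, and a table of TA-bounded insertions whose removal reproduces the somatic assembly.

Two IESs separated by very few retained bases align as one insertion, which generally fails a single-deletion check because the cut also removes retained DNA. A doubly interrupted gene could thus become a control.

Before classifying genes, we will therefore recover all failed insertions. We will also call excess read-alignment ends regardless of TA, and reassemble sites lacking a germline sequence.

Each candidate will be tested as a pair. Two nearby somatic TAs and their spacer must recur within the germline segment, with spacers allowed from one base to the aligner's resolution limit. Both resulting parts must be TA-bounded and meet our confident minimum, about 26 bp including one TA. Together they must equal the net insertion length, and their removal must reproduce the somatic sequence exactly. Alternative splits will be flagged.

Because the accuracy of splitting is unmeasured, we will require reads covering the spacer and outer junctions, and sequence selected loci from independent DNA. Genes with confirmed coding pairs will be classed as interrupted, and genes with unresolved sites will be excluded from the controls.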